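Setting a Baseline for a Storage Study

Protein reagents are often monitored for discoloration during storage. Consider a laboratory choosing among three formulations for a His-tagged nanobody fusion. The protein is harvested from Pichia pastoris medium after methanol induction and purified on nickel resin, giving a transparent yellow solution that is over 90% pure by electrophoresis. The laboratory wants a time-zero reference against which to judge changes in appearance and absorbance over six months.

Yellow solutions with clean gels arise because Pichia releases few proteins of its own, yet its cultures can accumulate a pigment that adheres to the product. A reference made from such material is already discolored, which could obscure later changes.

The attachment probably combines hydrophobic, electrostatic and hydrogen-bonding contacts. Color persists through 1 M NaCl, ammonium sulfate precipitation and anion exchange, while activated carbon can take most of the protein with it. The useful treatment is to wash the immobilized protein with lauryldimethylamine N-oxide (LDAO). The identity of the detergent is critical: Triton X-100 is ineffective, and Empigen gives only partial improvement.

Begin with two small portions, omitting LDAO from one. Prepare all wash and elution solutions in 20 mM Tris, 150 mM NaCl, pH 8.0.

1. Dialyze the medium against PBS to improve capture, and apply it to Ni-NTA.
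2. Remove loosely held proteins with 20 column volumes (CV) of 20 mM imidazole.
3. Release the pigment with 20 CV of 1% LDAO.
4. Flush out the detergent with 30 CV of buffer alone.
5. Recover the protein with 300 mM imidazole.

Scan both products at matched protein concentrations, using elution buffer as the blank. An acceptable reference is colorless and has no detectable absorbance between 350 and 500 nm. Nanobody recovery is expected to be good, but the procedure is unproven for other protein families and resins. Examine the detergent wash by SDS-PAGE and compare the activities of the two products. If activity drops, try 0.1–0.5% LDAO and scan again, as these strengths may not clear the color. Measure residual detergent too, because it could influence a formulation comparison.

For proteins that cannot tolerate LDAO, consider hydrophobic interaction chromatography, or cation exchange if they are stable below their isoelectric point. Natural chromophores confound the spectral test, and eluates without pigment absorbance need no treatment.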